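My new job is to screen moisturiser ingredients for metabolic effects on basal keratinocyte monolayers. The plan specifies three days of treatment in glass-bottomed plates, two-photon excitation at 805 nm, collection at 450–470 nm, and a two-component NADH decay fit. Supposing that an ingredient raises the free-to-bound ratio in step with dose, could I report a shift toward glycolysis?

What bothers me is that I'm reading intact cells through one window while treatment could change other things visible through it. Background that follows dose looks just like pharmacology. In drug tests on fluorescent parasites inside macrophages, some flavonols add light that passes for surviving parasites, probably because the cells retain glowing compound.

My cells bring their own extra emitter. About a fifth of their protein is keratin, whose blue fluorescence decays in roughly 1.5 ns, like bound NADH. An ingredient that merely lowered keratin should shrink the slow component and raise the ratio, and I'd wrongly call it glycolytic. Clean residuals wouldn't warn me, and masking is unreliable because keratin overlaps mitochondria.

I'll change to 720–750 nm, since interference grows sharply from about 780 nm. First I'll scan 725–810 nm with NADH, keratin, their mixture, my cells and fibroblasts, and settle below any rise peculiar to the keratin-containing samples. Some keratin signal will remain, so I'll probe it with keratin 14 silencing against a non-targeting control, and immunoblot every hit for keratin before calling it metabolic.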